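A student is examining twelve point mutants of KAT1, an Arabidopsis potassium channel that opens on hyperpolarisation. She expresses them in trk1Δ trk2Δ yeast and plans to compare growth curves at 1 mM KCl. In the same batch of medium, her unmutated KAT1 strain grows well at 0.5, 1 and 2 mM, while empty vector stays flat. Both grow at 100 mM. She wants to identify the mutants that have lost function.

KAT1 opens on hyperpolarisation, and the unmutated channel already supports growth at the planned concentration.

**Question 1. When is 1 mM KCl too low, and does that apply here?**

It is too low when a working channel contributes little uptake. Full-length hERG, for example, needs about 5–10 mM, probably because a channel opened by depolarisation stays mostly shut at yeast's very negative membrane potential. Selection must then sit just below the concentration at which empty-vector cells start growing. KAT1 is an inward rectifier, so that same potential favours its opening. Her controls also separate clearly at 1 mM and on either side of it. She should go ahead as planned.

**Question 2. How should she run the comparison?**

She should pregrow all strains with 100 mM KCl and wash them thoroughly to remove external potassium. She then inoculates replicate wells at OD 0.05 in her tested medium with 1 mM KCl, keeping the temperature and expression conditions used for the controls. Every plate needs unmutated KAT1, empty vector and cell-free blanks, and every strain also needs wells at 100 mM. After recording for four to five days, she takes each growth rate as the slope of ln(blank-corrected OD) against time during exponential growth. Finally, she subtracts the empty-vector rate and compares each mutant with unmutated KAT1.

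**Question 3. What does a flat mutant curve mean?**

If the mutant grows normally at 100 mM and the controls behave as before, it has lost the ability to supply enough potassium at 1 mM. Growth alone cannot say whether conduction, gating or delivery to the membrane is at fault. Poor growth at 100 mM instead suggests toxicity or an unhealthy culture. Rescue results vary between labs, and ammonium, pH and contaminating potassium can move the threshold, so she should recheck both controls whenever the medium changes.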